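A molecule looks scarce when the site used to detect it is out of reach. On blots, one antibody underreads the lipid carrier ApoE when it bears sialic acid sugars, possibly because they cover its site. Samples richer in these sugars can seem to secrete less protein.

Likewise, the mouse membrane protein TMC1 takes up little of a chemical surface label despite reaching the surface, probably because the reactive amino acids are tucked away or bonded. Close relatives label well, so their success is no guarantee.

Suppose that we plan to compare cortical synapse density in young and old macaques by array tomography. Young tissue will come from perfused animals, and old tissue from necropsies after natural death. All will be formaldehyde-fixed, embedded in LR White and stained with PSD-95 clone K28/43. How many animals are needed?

These groups differ in history, which can change a probe's site without removing its target. Necropsy tissue could underread as sugared ApoE does, mimicking synapse loss with age, and more animals would only make that error more convincing.

In human cortex, K28/43 labels surgical tissue but fails almost completely after autopsy, while sibling clones work. The mechanism is unproven, so no corrective digestion is known, and failure in macaques is only a suspicion. First screen K28/77, K28/74 and K28/37 beside K28/43 on several animals from each source, seeking puncta that adjoin synapsin across consecutive sections. Adopt one clone that works in both groups and calculate animal numbers from its variance, but compare animals with matched tissue histories before attributing a difference to age, since even a working clone may undercount after necropsy.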